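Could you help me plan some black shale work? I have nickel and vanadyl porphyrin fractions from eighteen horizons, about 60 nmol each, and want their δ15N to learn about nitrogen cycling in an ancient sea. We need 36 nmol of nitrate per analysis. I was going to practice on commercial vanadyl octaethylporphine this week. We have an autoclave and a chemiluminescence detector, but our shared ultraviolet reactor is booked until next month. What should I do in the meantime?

You can digest the standard now. Waiting for the lamp assumes the dried pigment is too stable or insoluble for persulfate alone, yet with enough base you should recover essentially all its nitrogen. Persulfate's poor reputation here probably stems from weakly alkaline recipes, although that explanation is not proven.

Above all, make your 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide. Evaporate 9 nmol of standard, a quarter of your nitrate target, to dryness in each combusted vial. Do not add extra for expected losses. Pipette in 1 mL of reagent, tighten the caps, and autoclave alongside blanks. A sensible first cycle is 120°C for 55 minutes.

Calculate recovery as (nitrate − blank)/(4 × pigment), all in moles, and suspect the hydroxide first if it is low. Aim for δ15N within about 0.4‰ of an elemental analyzer value.

Do book the reactor for your shale fractions. Neither natural extracts nor nickel complexes are known to convert fully without it. Split each type, irradiate half for six hours in dichloromethane before drying, and abandon irradiation only where both recovery and δ15N agree.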